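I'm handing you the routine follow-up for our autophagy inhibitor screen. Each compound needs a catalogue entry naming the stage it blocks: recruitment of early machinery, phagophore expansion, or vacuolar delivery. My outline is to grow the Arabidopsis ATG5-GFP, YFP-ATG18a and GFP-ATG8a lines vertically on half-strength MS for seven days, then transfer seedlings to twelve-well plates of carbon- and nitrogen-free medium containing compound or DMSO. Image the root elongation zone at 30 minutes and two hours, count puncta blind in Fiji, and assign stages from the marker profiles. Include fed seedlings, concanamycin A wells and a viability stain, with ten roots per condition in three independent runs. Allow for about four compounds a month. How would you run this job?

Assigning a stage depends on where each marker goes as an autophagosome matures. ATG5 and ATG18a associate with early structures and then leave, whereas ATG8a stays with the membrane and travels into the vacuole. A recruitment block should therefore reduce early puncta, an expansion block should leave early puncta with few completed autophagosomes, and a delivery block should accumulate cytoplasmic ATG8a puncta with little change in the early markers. The catalogue, however, needs this logic to work backwards. Does losing early puncta necessarily mean that recruitment failed? Counting detects only bright clusters, so protein recruited to membranes that never grow could look as diffuse as soluble protein. An early expansion block therefore risks being filed one stage too soon. The planned controls address induction, delivery and toxicity, but none measures membrane binding.

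The imaging should go ahead with one addition for every compound that removes early puncta. Treat roots identically for 30 minutes, separate membranes from cytosol without detergent, and blot both fractions and the lysate for ATG5, ATG18a, lipidated ATG8 and fraction markers. Assign recruitment only if early proteins leave the membranes relative to DMSO while totals hold steady. Retention with reduced lipidation suggests impaired assembly or expansion. Until then, the entry should read "prevents detectable puncta".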